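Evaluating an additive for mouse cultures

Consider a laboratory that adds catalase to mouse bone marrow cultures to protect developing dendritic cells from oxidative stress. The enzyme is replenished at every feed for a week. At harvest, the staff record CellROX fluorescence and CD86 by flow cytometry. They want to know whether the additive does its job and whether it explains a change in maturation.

The week-long exposure matters, because cells have time to adapt. In human monocyte-derived cultures, prolonged scavenging can lower medium peroxide while raising the intracellular oxidant signal, apparently through increased production. Evidence is limited, and mouse cells may differ, so assume neither direction. Measure supernatant H₂O₂ with Amplex UltraRed and peroxidase alongside background-subtracted CellROX. Then culture with and without catalase, adding vehicle or a nontoxic, signal-lowering dose of the antioxidant MitoQ. Reversal of the maturation change implicates more intracellular oxidant, whereas mimicry or enhancement suggests less.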